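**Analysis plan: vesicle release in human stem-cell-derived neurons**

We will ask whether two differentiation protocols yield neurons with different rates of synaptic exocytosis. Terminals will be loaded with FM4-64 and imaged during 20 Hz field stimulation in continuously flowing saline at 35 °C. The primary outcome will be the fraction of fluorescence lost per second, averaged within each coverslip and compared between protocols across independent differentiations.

Before comparing protocols, we will run FM4-64 and FM2-10 with and without the dye scavenger Captisol, interleaving the four conditions at our working frequency and temperature. Loading concentrations will be 15 μM and 100 μM respectively, with separate filter sets. Captisol, at 1 mM, will be present from the wash to the end of destaining.

This is necessary because perfusion may remove released FM4-64 too slowly for its decay to represent exocytosis. In mouse hippocampal cultures at 20 Hz and room temperature, Captisol accelerates FM4-64 to the pace of the more easily shed FM2-10. That effect has only qualitative support, findings are mixed among laboratories, and it cannot be assumed for warm human neurons.

Our decision rules are fixed in advance. A persisting FM2-10 advantage with scavenger will require better clearance before analysis. Acceleration of both dyes will prompt an independent pHluorin measurement of release. Agreement among all four conditions will permit plain saline. If FM4-64 rises to an unaltered FM2-10 rate, all experimental runs will include Captisol.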